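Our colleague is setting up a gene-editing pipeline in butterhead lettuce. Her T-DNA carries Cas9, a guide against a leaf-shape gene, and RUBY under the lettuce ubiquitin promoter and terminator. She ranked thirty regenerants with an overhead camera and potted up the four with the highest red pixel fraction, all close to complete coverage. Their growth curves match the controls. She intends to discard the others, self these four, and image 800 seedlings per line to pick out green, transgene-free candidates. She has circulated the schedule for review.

The camera has selected the plants least likely to supply those seedlings. Whatever else is on the T-DNA, lettuce made fully red by this cassette may give just 0–50 selfed seeds. Normal growth and yellow pollen offer no reassurance. The fault seems to be male sterility, since wild-type pollen can still produce seed. I recommend these revisions.

First, and most urgently, sow wild type at intervals to cover the flowering period. Beginning with the earliest flowers, wipe its pollen across the red plants' stigmas. Mark those heads, harvest after about two weeks, and allow the remainder to self. Crossing introduces an unedited allele, so homozygous edits may take another generation.

Second, retain at least eight lines to end up with four. Hold on to patchy regenerants as well, because they normally produce seed.

Third, change the vector for future rounds. A marker needs only the pink given by the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, which seldom prevents seed set. The 35S promoter is too prone to silencing in lettuce.

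Fourth, schedule imaging only once filled seed has been counted. Even crossed families will probably number in the tens.

Fifth, check segregation family by family. With k unlinked insertions, a fraction 1 − (1/2)^k should be pigmented after crossing, or 1 − (1/4)^k after selfing. Some 40–50 crossed offspring will tell one locus from two. Have the software class pink as carrying the transgene and flag patchiness as likely silencing. Genotype any surplus of greens, and any plant to be called transgene-free.

Finally, if she also wants a red stock, she should progeny-test for homozygosity and expect that it may have to remain hemizygous. A harmless single insertion leaves a (2/3)^n chance of no homozygote among n red selfed offspring.

These expectations rest on sparse evidence, and the mechanism is unsettled. She should record survival and seed set for each cultivar entering the pipeline.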